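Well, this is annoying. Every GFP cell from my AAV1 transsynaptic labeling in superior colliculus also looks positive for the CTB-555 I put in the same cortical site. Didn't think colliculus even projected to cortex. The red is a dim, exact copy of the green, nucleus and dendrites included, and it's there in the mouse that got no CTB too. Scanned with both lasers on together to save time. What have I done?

You've almost certainly recorded GFP bleeding into the red channel. Its emission has a long tail, which the red detector collects when both lasers are on. The mouse without CTB is the clincher, and you're right that colliculus isn't known to project directly to cortex. Your sections just need rescanning.

- Scan sequentially, with only the 488 nm laser on for green and only the 561 nm laser for red. Switching between lines avoids most of the delay of switching between frames.
- Collect roughly 500 to 540 nm for green and 575 to 630 nm for red.
- Choose red settings on real CTB labeling, such as the thalamus that projects to your cortical site, then image the mouse without CTB at those settings. Its GFP cells should be blank in red.

For a quick confirmation, turn off the 561 laser under your old settings, and the red copy should remain. If it instead needs that laser and you immunostained the GFP, check whether a red secondary got into the mix.

Real retrograde CTB looks granular and spares the nucleus. You may still see some red terminals in colliculus, because CTB also travels anterogradely.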